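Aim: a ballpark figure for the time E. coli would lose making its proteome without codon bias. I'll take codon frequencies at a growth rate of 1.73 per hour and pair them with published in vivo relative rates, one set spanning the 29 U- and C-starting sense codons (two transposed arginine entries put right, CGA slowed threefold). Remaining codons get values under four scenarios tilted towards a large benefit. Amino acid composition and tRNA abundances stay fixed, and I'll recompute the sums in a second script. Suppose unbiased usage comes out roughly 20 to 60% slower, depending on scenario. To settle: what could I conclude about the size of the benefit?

Let's write down what we are summing. Translation time is each codon's frequency divided by its rate, added over all codons. Removing bias moves weight from common synonyms to rare ones, so the gap comes mostly from codons that are both rare and slow.

Our four scenarios share one set of measured rates, so any remaining error passes through all of them, and a second script checks only the arithmetic. How wrong would those rates have to be? A common scale error cancels in the ratio, and scattered errors partly average out. As a rough illustration, take a codon that gains two percentage points of usage and takes three average codon times longer than we thought. It adds about six points to the slowdown. To get from 60% to a doubling, we would need around seven such errors in the same direction, or one enormous one. Bad entries could shift our endpoints, but they are unlikely to change the order of magnitude.

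We should also ask which way our assumptions lean. We filled in the missing codons to favour a large benefit, and we froze a tRNA pool that suits the biased usage, whereas a cell that evolved without bias could rebalance it. If the rates mainly describe tRNA selection, we also omit steps such as translocation that take similar time for all synonyms and dilute the difference. These all tend to inflate our estimate.

So we can conclude that codon bias gives a modest saving in elongation time, probably tens of percent at most, and is unlikely to give a severalfold one. Taking 20 to 60% longer without bias means that bias saves about 17 to 38% of the unbiased time. We should treat 60% as a generous approximate ceiling, remember that the true figure could fall below 20%, and avoid equating either with a change in growth rate.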